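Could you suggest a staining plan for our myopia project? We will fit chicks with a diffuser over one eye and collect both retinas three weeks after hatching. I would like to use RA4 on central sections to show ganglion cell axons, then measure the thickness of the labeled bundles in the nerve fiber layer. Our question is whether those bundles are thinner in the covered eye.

RA4 is a good choice for this. It causes trouble when people count cell bodies in central embryonic retina at about E5–E6, where it transiently labels precursors of other neuronal classes too. Your birds will be three weeks past hatching, and in the mature nerve fiber layer RA4 shows ganglion cell axons just as you intend.

Fix both eyes of each bird identically and mark their orientation before embedding. Cut perpendicular to the retinal surface, since oblique sections exaggerate thickness. Sample at matching distances and directions from the optic nerve head, because the fiber layer thickens as axons converge there.

Stain each pair of eyes in the same batch, include a section without primary antibody, and hold the imaging settings constant. Have someone who does not know which eye was covered measure the labeled bundles at regular intervals. Average those readings to give one value per eye, and make a paired comparison of ganglion cell axon bundle thickness between covered and uncovered eyes.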